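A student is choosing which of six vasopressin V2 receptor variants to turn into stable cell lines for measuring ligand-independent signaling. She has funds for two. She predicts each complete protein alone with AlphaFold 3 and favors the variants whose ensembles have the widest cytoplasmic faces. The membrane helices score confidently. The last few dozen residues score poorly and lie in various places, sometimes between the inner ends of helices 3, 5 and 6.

1. What matters about the residues lying between the helices?

They put the receptor's tail where G protein binds. Despite its low confidence, it can mimic a partner and make a variant look activated.

2. What should she do before choosing?

She should end all variant and wild-type inputs just after helix 8, predict about 100 models each, and compare openings again. Erasing tail coordinates would leave the biased helices in place.

3. Which variants deserve cell lines?

Those still wider than wild type are reasonable candidates, although only her assays can establish ligand-independent activity.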